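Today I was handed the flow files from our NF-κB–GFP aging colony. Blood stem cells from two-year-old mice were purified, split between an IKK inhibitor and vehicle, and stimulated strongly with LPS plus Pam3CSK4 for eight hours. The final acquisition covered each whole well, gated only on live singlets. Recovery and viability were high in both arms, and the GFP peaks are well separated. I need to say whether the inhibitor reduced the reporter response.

I will calculate GFP+ cells over all live cells and compare inhibitor with vehicle, paired by mouse. Does the donors' age complicate that? It would if I were judging basal signaling through a stem cell marker gate, where faint activity might be missed and strongly activated old cells might differentiate and drop out. Here the whole well is counted, so a cell that changes its markers stays in my denominator, and the induced signal is easy to see. A lower percentage means a reduced reporter response, and I can report it that way.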